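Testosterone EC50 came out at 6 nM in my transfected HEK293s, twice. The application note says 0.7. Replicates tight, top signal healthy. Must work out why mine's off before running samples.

Quite possibly nothing is wrong. EC50 depends on the cells, receptor level, reporter and medium, so a reproducible 6 nM may be right for your assay. I'd consider three explanations, in this order:

1. Your conditions differ from the note's. Serum is the main suspect, because even stripped serum binds testosterone. Try 1 to 2% stripped serum, and check the note's cell line and ligand, since DHT is typically more potent. Compare promoters too, as a natural one such as PSA can need much more hormone than simple tandem response elements. That doesn't hold in every system, so if yours differs from the note's, test both side by side.
2. Testosterone is being depleted. Dense cultures and long incubations allow more metabolism, so use fewer cells or read at 16 to 18 hours.
3. Your concentrations are lower than you think. Tight replicates won't reveal a stock error, and a nearly tenfold gap makes the arithmetic worth checking. Make a fresh stock, dilute serially in ethanol or DMSO, and add 1:1,000 to medium.

On one plate, compare old and fresh stocks in your usual and low-serum media, adding a curve dosed later for a shorter exposure. Whichever change moves the curve left points to the cause.

If both stocks agree and you still get about 6 nM, accept it and run your samples, with a standard curve in matching matrix on every plate. The gap only matters if samples fall below your working range, in which case extract and concentrate them.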